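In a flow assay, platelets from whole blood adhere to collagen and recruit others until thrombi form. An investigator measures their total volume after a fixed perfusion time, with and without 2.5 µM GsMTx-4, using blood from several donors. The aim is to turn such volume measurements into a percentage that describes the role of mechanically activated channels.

Let thrombus volume be V(m, x), where m is mechanosensitive channel activity and x is the activity of the ATP receptor P2X1, each equal to 1 without drugs. We need x because blood ectonucleotidases keep P2X1 able to promote growth.

Vehicle gives C = V(1, 1). GsMTx-4 lowers m to some value m′, but also leaves only about 60% of the P2X1 calcium response, so G ≈ V(m′, 0.6). Both inputs have fallen, and C − G can therefore overstate the effect of changing m. Since the form of V is unknown, no fixed subtraction repairs this.

The solution is to hold x at zero, where GsMTx-4 cannot lower it further. With 1 µM NF449, N = V(1, 0). With both drugs, NG = V(m′, 0). These differ only in the first input, which leads to the following procedure.

First, establish that x really reaches zero. NF449 must eliminate the response to 10 µM α,β-methylene ATP in washed, Fura-2-loaded platelets supplied with external calcium and protected from desensitisation by 0.32 U/mL apyrase. Measure the effect of your GsMTx-4 dose there too.

Second, obtain all four volumes from each donor with identical solvent, allowing thirty seconds of GsMTx-4 pretreatment.

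Third, scale each donor's difference, N − NG. Dividing by the P2X1-blocked volume yields **100 × (1 − NG/N)**, while dividing by the untreated volume yields **100 × (N − NG)/C**. Present both, labelled by denominator. Subtracting either from the simple estimate does not isolate off-target action, because the inputs can interact and N starts smaller.

Finally, test the assumptions. NG < N shows an effect outside P2X1. N ≈ C calls for checking desensitisation or failed antagonism, particularly with recalcified citrated blood. A shear-dependent effect should leave stirred, collagen-induced aggregation intact.

The derived quantity is the P2X1-independent, GsMTx-4-sensitive component. Equating m with Piezo1 takes genetic evidence.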